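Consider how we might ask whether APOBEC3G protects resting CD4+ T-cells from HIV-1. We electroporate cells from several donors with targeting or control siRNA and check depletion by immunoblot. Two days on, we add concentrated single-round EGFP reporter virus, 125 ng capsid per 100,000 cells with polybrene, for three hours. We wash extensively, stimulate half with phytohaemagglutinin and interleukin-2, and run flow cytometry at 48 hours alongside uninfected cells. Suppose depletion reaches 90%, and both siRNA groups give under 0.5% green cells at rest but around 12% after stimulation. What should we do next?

My comparison between siRNAs looks fair, since donors, electroporation, polybrene and virus are shared. The 12% after stimulation shows that the virus works and that both groups remain similarly infectable.

Could residual APOBEC3G hide an effect? The remaining tenth would have to sustain essentially the whole block. That is possible but unlikely if APOBEC3G is the dominant barrier, provided the blot reflects the time of infection. Even depletion confined to a subset of cells should then produce some green ones.

What doesn't necessarily cancel is the reporter's dependence on activation. Resting cells have scarce nucleotides, active SAMHD1 and weak viral transcription, so relieving one early block could leave both groups dark. The stimulated arm cannot fully exclude this, because activation begins before most reverse transcription is complete. That limits claims about individual steps, but it doesn't alter the finding about productive infection.

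I would accept and report that 90% depletion does not make resting cells permissive, which argues against APOBEC3G being their decisive protection. I wouldn't keep optimising the knockdown. To pursue the mechanism, I would measure early and late reverse transcripts in both resting groups, with a reverse transcriptase inhibitor control, and test SAMHD1 removal with and without APOBEC3G depletion.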